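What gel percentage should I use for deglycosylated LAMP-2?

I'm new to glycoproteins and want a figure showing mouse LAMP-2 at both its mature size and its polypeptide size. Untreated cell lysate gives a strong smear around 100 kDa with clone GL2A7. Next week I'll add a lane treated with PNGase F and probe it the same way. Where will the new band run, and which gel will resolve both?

A 10% gel will do, and the product should run around 40-50 kDa, but you probably won't see it with GL2A7. That clone tends to lose recognition of LAMP-2 after PNGase F, so expect your usual smear beside an empty lane. Changing the gel won't restore binding.

For your figure, use an antibody demonstrated to work on the deglycosylated mouse protein. Start with those directed at the sugar-free cytoplasmic tail, and match the isoform to your cells.

Split one denatured lysate into enzyme and no-enzyme tubes and incubate them together. Blot the pair with the new antibody, and also with the LAMP-1 clone C54H11 as a digestion control.

Reports on GL2A7 are sparse and don't all agree, so probe a spare pair of lanes with it to find out for yourself. If only its digested lane is blank, while LAMP-1 shifts and the new antibody finds LAMP-2, you have lost the epitope and kept the protein. If the no-enzyme lane goes blank too, look for degradation or a handling error.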